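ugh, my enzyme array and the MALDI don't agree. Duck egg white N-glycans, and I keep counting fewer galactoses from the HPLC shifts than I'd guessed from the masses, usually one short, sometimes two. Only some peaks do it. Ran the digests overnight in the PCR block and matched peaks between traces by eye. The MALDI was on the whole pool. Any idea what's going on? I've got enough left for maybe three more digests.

Most likely some of those hexoses aren't galactose. MALDI can't distinguish it from mannose, and egg white is rich in hybrid glycans, whose extra mannoses would leave you one or two short in only some peaks. Less likely are resistant galactose (capped, alpha-linked or the wrong linkage for your enzyme) and mismatched peaks.

Spend one digest on jack bean alpha-mannosidase. If the suspect peaks lose mannose, that supports hybrids. Use the second for sialidase plus a broad beta1-3/4 galactosidase, overnight with the heated lid on. Save the third, adding alpha-galactosidase only if a gap remains.

Match peaks by glucose units against a dextran ladder and by area, and run MALDI on a little of each digest. If it's still ambiguous, collect the suspect HPLC peaks and measure their masses individually.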